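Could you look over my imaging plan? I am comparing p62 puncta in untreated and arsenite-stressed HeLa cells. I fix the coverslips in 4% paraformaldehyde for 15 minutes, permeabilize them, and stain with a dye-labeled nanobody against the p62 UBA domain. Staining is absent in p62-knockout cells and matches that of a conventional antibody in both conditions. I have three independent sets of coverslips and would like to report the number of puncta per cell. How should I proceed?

Image both conditions with identical settings, then apply one intensity and size threshold throughout. Count puncta per cell blind to treatment, and compare the means from your three independent experiments.

A UBA nanobody can disrupt p62 oligomers despite an intact PB1 domain, which matters when it is expressed in living cells or mixed with unfixed protein. Yours arrives after paraformaldehyde has crosslinked the assemblies in place, so it simply acts as a stain. You need no additional assembly controls, and you can report the counts as planned.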